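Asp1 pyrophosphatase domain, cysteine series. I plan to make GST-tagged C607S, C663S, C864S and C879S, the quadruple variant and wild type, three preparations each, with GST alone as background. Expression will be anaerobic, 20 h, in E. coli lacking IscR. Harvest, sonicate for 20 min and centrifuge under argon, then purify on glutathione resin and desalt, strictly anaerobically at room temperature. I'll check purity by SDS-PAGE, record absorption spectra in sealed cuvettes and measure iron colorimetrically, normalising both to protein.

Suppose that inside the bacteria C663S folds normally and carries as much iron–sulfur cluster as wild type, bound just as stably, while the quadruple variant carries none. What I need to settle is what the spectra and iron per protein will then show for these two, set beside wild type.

I start with the cluster in the cell, where C663S and wild type are equally loaded and the quadruple variant is empty. Deleting IscR boosts cluster assembly, although overexpressed protein may still be only partly occupied. To change the comparison, the workup must either strip C663S selectively or add iron to the quadruple variant.

During harvest and sonication, oxygen or heat could break clusters down, leaving iron in solution or in the discarded pellet. Argon removes the main threat, though twenty minutes of sonication warrants pulsing and cooling. On the resin and during elution, glutathione could compete for a labile cluster, and desalting would then remove the released iron. But C663S binds its cluster just as stably as wild type, so any loss should affect both alike. Erasing the contrast would require nearly complete loss from both, which seems unlikely with strictly anaerobic handling and sealed cuvettes.

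Could iron travel the other way? Loosely bound iron or a contaminating host protein could accompany the empty variant. Washing and desalting should leave little, GST alone estimates that background, and stray iron would not reproduce a cluster's structured spectrum. At the final step, the colorimetric assay counts released iron whatever its origin, while free GST or truncated fusion would inflate the protein denominator. The gel would reveal any substantial difference there. I would use a protein assay that does not rely on uncorrected absorbance at 280 nm, where clusters also absorb.

I expect C663S to look essentially like wild type, with a brownish colour when concentrated, comparable iron–sulfur absorption in the region of 320 and 410–460 nm, and the same iron per protein within preparation scatter. Both may fall below full occupancy. The quadruple variant should be nearly colourless, retain its 280 nm protein peak without the cluster bands, and contain iron at or near the GST background.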